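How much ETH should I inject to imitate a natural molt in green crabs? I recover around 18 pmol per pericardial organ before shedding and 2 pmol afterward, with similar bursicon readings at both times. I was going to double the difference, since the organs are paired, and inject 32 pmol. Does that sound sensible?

Subtracting contents assumes you recovered the same anatomy both times. ETH is concentrated on the organ's anterior and posterior bars, which are easily lost from freshly molted crabs. That alone can look like 95% depletion. Bursicon is spread throughout and cannot reveal the loss, because a control must share ETH's location. Trust the subtraction only for organs checked for intact bars before extraction. For your injection, aim at the circulating peak of roughly 2 nM: start with 2 pmol per ml of hemolymph, then measure the titer achieved, since this ignores clearance.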